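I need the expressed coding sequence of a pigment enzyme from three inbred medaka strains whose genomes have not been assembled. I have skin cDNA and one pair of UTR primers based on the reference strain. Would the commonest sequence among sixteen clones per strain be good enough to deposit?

Clone counts arise from templates competing in PCR, so they reflect ease of amplification as well as abundance. Even inbred fish may carry duplicated first exons whose different 5′ UTRs let a minor transcript win that competition.

From the start, amplify every strain with two non-overlapping 5′ UTR forward primers, each separately paired with your reverse primer. Tally about twelve clones per reaction. Deposit a single sequence if both support it and nothing else recurs except splice variants. Otherwise, sequence the locus, including upstream DNA, and assign each form to its copy or allele first.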